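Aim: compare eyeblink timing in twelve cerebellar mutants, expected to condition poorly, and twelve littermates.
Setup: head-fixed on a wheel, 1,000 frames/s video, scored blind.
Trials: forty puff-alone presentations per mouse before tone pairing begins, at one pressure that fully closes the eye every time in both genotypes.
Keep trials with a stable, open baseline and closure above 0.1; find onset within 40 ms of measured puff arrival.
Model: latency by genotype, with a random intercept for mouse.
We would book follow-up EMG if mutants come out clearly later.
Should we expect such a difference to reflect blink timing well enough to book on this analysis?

When these puffs arrive, the mouse has never had a tone paired with them. That matters because, after training, littermates could start closing early in anticipation, making poor learners look slow even with a normal reflex. Here there is no learned tone response to give them that head start. A mouse might pick up on the rhythm of forty puffs, but a lid already closing would fail your baseline requirement, and a valve click just milliseconds ahead of the air offers little time for a conditioned movement.

Next the air travels down the tubing and reaches the cornea. You measure from its arrival, so the travel time is not counted as latency. The lid should begin moving within roughly ten to twenty milliseconds, which leaves room for a substantial delay inside your window, and one frame per millisecond resolves that well. An extreme delay could fall outside it, but losing those trials would tend to understate mutant lateness.

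The trial then meets your closure cutoff. If mutants made tiny blinks, this would select different subsets from the two groups. But every puff fully closes the eye in both genotypes, so all responses clear 0.1 easily. A mouse still squinting from the previous puff, or narrowing its eye while running, is handled by the stable, open baseline rule, leaving blinks with comparable starting and ending positions. A more slowly accelerating lid could still be detected slightly later, but that is a real difference in the movement's time course, and separating late muscle activation from slow mechanics is what the EMG would do.

Finally, the latency is scored by someone blind to genotype and grouped with the other trials from its mouse. The random intercept keeps hundreds of blinks from posing as independent animals, so the comparison properly rests on twelve against twelve.

Yes, a clear delay should reflect reflex blink timing well enough for this decision. Run the analysis as planned, and book the EMG if the mutants come out clearly later.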